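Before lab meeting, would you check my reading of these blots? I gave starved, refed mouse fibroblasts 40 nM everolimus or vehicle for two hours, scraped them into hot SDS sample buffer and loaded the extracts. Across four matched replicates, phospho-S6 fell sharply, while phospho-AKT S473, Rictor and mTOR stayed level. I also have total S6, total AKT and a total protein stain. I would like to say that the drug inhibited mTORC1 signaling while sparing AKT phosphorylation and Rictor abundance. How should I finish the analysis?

Your reading is sound. Short everolimus treatment can lower Rictor despite steady phospho-AKT when you measure how much Rictor comes down with mTOR, because that depends on the complex surviving extraction. You loaded whole-cell SDS extracts, so none of your bands depends on proteins staying together.

Analyze them in the ordinary way. Divide phospho-S6 by total S6, phospho-AKT by total AKT, and Rictor and mTOR by the protein stain. Express each value relative to its matched vehicle, plot all four replicates with their uncertainty, and present your conclusion as written.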